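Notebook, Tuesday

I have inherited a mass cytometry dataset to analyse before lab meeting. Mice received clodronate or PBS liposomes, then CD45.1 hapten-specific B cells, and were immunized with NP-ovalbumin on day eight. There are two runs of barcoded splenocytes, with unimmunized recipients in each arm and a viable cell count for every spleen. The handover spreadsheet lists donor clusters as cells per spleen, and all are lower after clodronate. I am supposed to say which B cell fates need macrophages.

Everything being down makes me wonder about the spleens themselves. Clodronate can remove much of the B cell pool, and waiting eight days does not ensure recovery. Each spreadsheet entry is effectively pool size times cluster frequency, whatever instrument produced it. With a quarter of the pool left, an unaffected fate could look fourfold impaired.

First I need totals. I will multiply each viable spleen count by the lymphocyte and B cell fractions among live singlets, and plot those by treatment. The CD138-positive, CD19-low cluster belongs with the B cells, or I will lose plasmablasts. Evidence for this shrinkage is thin and other labs' findings are mixed, so I must see it here. If totals are steady, the spreadsheet can stand.

If they have dropped, my main readout becomes 100 × donor cluster events ÷ all B cell events from that mouse. This is the change most likely to alter the answer. Should donors make up a sizeable share, I will divide by host B cells.

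But did the donors shrink with the pool? They arrived after the drug, so perhaps not. The unimmunized mice will tell me. Equal donor frequencies across treatments justify my denominator. Equal donor numbers despite host loss mean it would flatter the clodronate group, and I should keep counts. If both differ, I will divide each responding count by its treatment's mean unimmunized donor count.

Next I want each fate as a percentage of all donor cells, since uniform loss should leave that mixture alone.

Finally, I will compare logged normalized values with experiment as a block. The slide gets one dot per mouse, with total B cells and donor composition in separate panels. I will call a fate selectively affected only if both its normalized value and its donor share fall. The overall loss gets reported as its own finding.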